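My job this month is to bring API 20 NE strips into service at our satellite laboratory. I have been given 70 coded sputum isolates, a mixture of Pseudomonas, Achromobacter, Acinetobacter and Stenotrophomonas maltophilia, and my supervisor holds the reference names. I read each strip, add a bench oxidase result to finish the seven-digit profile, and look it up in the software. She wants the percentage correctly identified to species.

Most people would start by trying the oxidase reagent on Pseudomonas aeruginosa and Escherichia coli, then accept everything it shows. But those two are easy calls. S. maltophilia can be borderline, with an answer that depends on the product. Since oxidase is built into my profile number, one positive could point to another non-fermenter although I read the whole strip correctly.

So I'll first order a second manufacturer's oxidase test. I'll run both on the usual controls and on ten or more confirmed S. maltophilia from outside the coded set, because a lone strain could easily agree on both. Each pair of tests will come from one overnight blood agar plate and be timed according to each insert.

I want the product that leaves S. maltophilia negative and still picks up the positive control. Before opening the coded set, I'll write down that this product settles disagreements. Any isolate that splits the two goes into the freezer for checking future lots.

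If I'm stuck with a reagent that gives unexpected positives, I'll confirm all its positives with the other one, which also keeps me blind. Another drop from the same bottle would carry the same bias. Both readings go on the worksheet, and the reference name never decides an entry. Some strains really are positive, so two positives stand.

After unblinding, I'll check any misnamed non-fermenter with the second product before spending another strip, then recompute the profile with only oxidase changed. Getting the right species at a confidence the API software rates as good or better would implicate the oxidase step.

My supervisor will get the products, lots and accuracy before and after retesting, with oxidase errors listed apart from strip errors. The evidence is slim, comes from MicroScan and leaves the cause unsettled. These precautions aren't a validated protocol, so I'll count how often our own products disagree.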